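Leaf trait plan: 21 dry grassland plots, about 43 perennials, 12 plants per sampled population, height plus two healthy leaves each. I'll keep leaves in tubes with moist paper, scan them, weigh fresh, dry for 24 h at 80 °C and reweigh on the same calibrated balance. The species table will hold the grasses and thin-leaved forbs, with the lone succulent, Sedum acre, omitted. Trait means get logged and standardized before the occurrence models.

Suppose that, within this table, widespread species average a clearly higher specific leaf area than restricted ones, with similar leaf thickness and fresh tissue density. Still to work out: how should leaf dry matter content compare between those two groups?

Let's write dry mass as area × thickness × fresh density × dry matter content. Dividing area by that mass gives SLA = 1/(thickness × fresh density × LDMC). With thickness and density similar, SLA and LDMC must move in opposite directions.

Now suppose we got the comparison wrong despite a perfectly calibrated balance. Working backwards, we reach the leaves' water status, which calibration cannot check. Incomplete drying would raise LDMC and lower SLA, while uneven hydration would shift fresh mass. But 24 hours at 80 °C is normally ample for thin leaves, and both groups get the same moist storage. We would need a group-specific error comparable to a clear SLA difference, whereas a few percent, mostly shared, is more plausible.

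Could omitting Sedum acre mislead us? A succulent can combine low SLA with low LDMC because its leaves are so thick, and one such point could pull on a fitted slope. But we are comparing groups within the table, where thickness and density are stated to be similar, so its omission cannot alter this inference. Logging and standardizing do not reverse the relationship either.

We should therefore expect lower leaf dry matter content in the widespread species, roughly in inverse proportion to their SLA. If their SLA is 25% higher, LDMC should be about 20% lower, for example 240 against 300 mg/g. That conclusion applies to the grasses and thin-leaved forbs in the table.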